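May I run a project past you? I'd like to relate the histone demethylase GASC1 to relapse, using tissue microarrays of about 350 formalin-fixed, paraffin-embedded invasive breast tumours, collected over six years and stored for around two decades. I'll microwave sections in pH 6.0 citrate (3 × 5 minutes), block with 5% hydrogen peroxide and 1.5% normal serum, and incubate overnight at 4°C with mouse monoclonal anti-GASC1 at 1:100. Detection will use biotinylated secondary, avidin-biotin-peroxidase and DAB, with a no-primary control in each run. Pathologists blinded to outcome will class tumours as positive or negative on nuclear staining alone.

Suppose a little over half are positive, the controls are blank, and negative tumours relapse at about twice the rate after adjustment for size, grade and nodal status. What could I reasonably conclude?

Let's follow a GASC1 molecule from the operation onwards. It sits in a nucleus while the specimen waits, then formalin reaches it and crosslinks it in place. A long delay could cost us some protein, but we are measuring its presence, which is much more durable than its enzyme activity. It then spends two decades in wax, fairly well protected inside the block, and becomes more vulnerable to oxidation once sectioned. With freshly cut sections, hot citrate should expose it again.

Could uneven preservation create our negative group? It could misclassify some tumours, but loss unrelated to outcome would generally weaken the association. To manufacture a doubling of relapse, it would have to track prognosis strongly, beyond size, grade and nodal status. Our blocks are all of broadly similar age, and array cores share staining conditions, so that seems unlikely. We can check positivity against collection year.

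Now we ask what else could turn brown. Peroxide suppresses endogenous peroxidase. Retrieval can unmask endogenous biotin, but that is mainly cytoplasmic, and we score only nuclei. Blank controls on comparable tissue further exclude both. They cannot tell us whether the primary also recognises another nuclear protein, such as a related demethylase. That would need to account for much of the staining to mislead us, and nothing here suggests it does, although fixed cell pellets with and without GASC1 knockdown would secure the identification.

We could reasonably conclude that absent nuclear GASC1 staining marks about twice the relapse rate in this cohort, independently of size, grade and nodal status. The likeliest reading is a real difference in tumour expression. We would not have shown that GASC1 prevents relapse, and we would want receptor status, treatment and an independent cohort considered before calling it a clinically useful marker.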